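When does a positive signal promise too much? Algae stored in darkness can keep a respectable fluorescence ratio, often taken to indicate photosynthetic health, while transporting no detectable electrons. The ratio reports potential efficiency, and only measurements under light reveal sustained activity.

Biochemists loading DNA into the ring-shaped protein cohesin often count whatever survives cold salt washes. A partly loaded intermediate survives as well, inflating the total. Both signals can be present without the final achievement.

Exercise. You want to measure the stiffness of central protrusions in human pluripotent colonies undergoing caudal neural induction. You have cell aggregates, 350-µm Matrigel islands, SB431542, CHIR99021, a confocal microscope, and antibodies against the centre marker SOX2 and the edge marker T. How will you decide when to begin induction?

Solution. The antibodies invite you to optimise on a preliminary sign, which cannot expose failures in later requirements. Like fluorescence or retained DNA, correct fate territories would approve too many conditions, and you might end up probing the wrong structure.

It is a particular observation in this system that full islands mostly become domes while usually keeping their SOX2 centre and T edge. Begin when islands are at least about half covered and still have bare matrix. Give 10 µM SB431542 and 3 µM CHIR99021 for three days, renewed daily. Since the optimum is uncertain, pilot 50%, 70% and 90% coverage against full islands, and choose by protrusion frequency and height in side views.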